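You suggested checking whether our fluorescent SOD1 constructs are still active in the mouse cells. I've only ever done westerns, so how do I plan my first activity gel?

Run a native gel and stain it with nitroblue tetrazolium (NBT) and riboflavin, which shows active SOD as clear bands on purple. Your western equipment will do, but leave out SDS, reducing agent and boiling.

Check your tag first. SOD1-EGFP can run too close to mouse SOD1 to quantify, so host activity could mask a weak construct. Use SOD1-tdTomato for this gel, and keep EGFP for imaging and westerns.

Sonicate the cells in cold 50 mM phosphate, pH 7.8, with protease inhibitors, then spin and add glycerol and bromophenol blue. Load 10, 20 and 40 µg on a 7.5% Tris-glycine gel, alongside untransfected cells, tagged wild type and purified SOD1. Run at 100 V in the cold for two to three hours.

Scan the fluorescence before staining, since this locates each fusion and tells you how much is there. Then soak for 20 minutes in the dark in phosphate buffer containing 2.4 mM NBT, 28 µM riboflavin and 28 mM TEMED. Rinse and develop on a light box for about 15 minutes, photographing as you go.

Look for clear bands matching the fluorescence. If the untransfected lane also clears there, adjust the gel percentage or run length. Extra bands may be fusion monomers or dimers with the mouse protein, so compare activity per fluorescence in the same fusion bands throughout. If SOD2 overlaps, pretreat a duplicate gel with 5 mM hydrogen peroxide for 30 minutes, which inactivates SOD1 but spares SOD2.

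If even tagged wild type is fluorescent but inactive, try 50 µM copper sulfate in the medium overnight, as overexpressed SOD1 often lacks copper.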